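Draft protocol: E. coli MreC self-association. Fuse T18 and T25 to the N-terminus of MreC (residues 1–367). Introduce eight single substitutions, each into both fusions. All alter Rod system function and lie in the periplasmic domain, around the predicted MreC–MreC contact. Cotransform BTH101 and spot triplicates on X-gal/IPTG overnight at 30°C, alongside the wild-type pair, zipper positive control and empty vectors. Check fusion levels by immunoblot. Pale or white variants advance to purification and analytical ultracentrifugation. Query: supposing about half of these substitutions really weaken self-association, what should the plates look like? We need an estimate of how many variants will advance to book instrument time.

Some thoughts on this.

If half the substitutions weaken self-association, the simple forecast is four pale variants. That assumes colour follows the affinity of the periplasmic contact, so I need to consider what actually brings T18 and T25 together here.

The topology is right, since the N-terminus of MreC is cytoplasmic. An unstable variant could look pale for the wrong reason, but the immunoblot covers that. Having each substitution in both partners also gives it a good chance of disrupting the contact.

But would a disrupted contact stop the colony turning blue? These are full-length proteins, expressed from plasmids and concentrated in a membrane. Each keeps its transmembrane helix, its coiled-coil region and nearly all its other surfaces. BTH101 also supplies native MreC, MreD, PBP2 and RodZ, which could gather both fusions into one complex. The cyclase fragments only need to be close, so a variant could lose much of its affinity at this interface and still make cAMP. Overnight X-gal colour saturates easily, hiding partial losses, and neither the zipper nor the empty vectors show whether an intermediate defect is visible. The altered Rod function doesn't reassure me either, because a change in conformation or higher-order assembly could cause that while leaving dimers intact.

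I therefore expect most or all eight to look about as blue as wild type, even if four really are weakened. My estimate is that zero or one would advance, with two possible. I'm fairly confident of the undercount, though less so of the exact number.

I would drop colour as the gate and book ultracentrifugation for all eight plus wild type, using soluble periplasmic domains over a range of concentrations.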